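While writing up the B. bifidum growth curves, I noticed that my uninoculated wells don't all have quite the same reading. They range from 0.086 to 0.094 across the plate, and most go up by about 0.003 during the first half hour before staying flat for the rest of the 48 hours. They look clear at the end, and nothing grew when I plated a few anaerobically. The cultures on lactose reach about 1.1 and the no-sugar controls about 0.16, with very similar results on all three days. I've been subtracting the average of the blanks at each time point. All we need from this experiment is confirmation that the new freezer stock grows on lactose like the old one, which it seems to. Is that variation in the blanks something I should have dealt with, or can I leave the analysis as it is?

You can leave the analysis as it is. A range of 0.086 to 0.094 is normal for uninoculated wells, and small differences in the plastic, fill volume and meniscus are enough to produce it. The early rise of 0.003 is most likely the plate settling as it warms. Contamination would usually give a continuing or later rise, and your flat traces, clear wells and negative plating all argue against it.

Subtracting the mean blank at each time point is a standard approach and already removes that shared early drift. What remains is about 0.004 either way for any one well, against a difference of roughly 0.94 between lactose and no sugar. That is under half a percent of your effect, so it can't change the conclusion. Correcting each well individually would only be worthwhile if you were fitting growth rates or lag times from readings very close to the blank.

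The no-sugar value of 0.16 is also unremarkable, since complex media and a little carryover from the inoculum usually support some growth. Keep that curve in the figure, because it shows that the growth to 1.1 depends on lactose.

For the write-up, plot the mean and standard deviation of the three days, treating each day as one replicate, and show the old stock alongside if you have its curves. Check whether the 1.1 and 0.16 you quote are raw or corrected, and label them accordingly. For the methods, you could write: "The mean OD of uninoculated medium wells was subtracted at each time point. Blanks ranged from 0.086 to 0.094, and no growth was recovered from those plated anaerobically."

With three consistent runs matching what the old stock does, you have the confirmation you needed and can put the new stock into use.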